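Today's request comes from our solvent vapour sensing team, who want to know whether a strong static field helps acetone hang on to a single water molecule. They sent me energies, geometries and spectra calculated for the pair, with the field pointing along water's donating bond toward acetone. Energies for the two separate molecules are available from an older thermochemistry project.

First I must reoptimize water and acetone individually at every field, dipoles aligned. The old energies would make each molecule's own field stabilization look like attraction. Strength is then D(F) = E_water(F) + E_acetone(F) − E_pair(F), which can rise even when the contact distance hardly moves.

I'll cite a falling donor O–H frequency as corroboration only. It should broadly follow D past about 0.5 V/Å, although I must check that onset for acetone. Near there, the frequency can drop while binding weakens slightly, so the energy settles my answer.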